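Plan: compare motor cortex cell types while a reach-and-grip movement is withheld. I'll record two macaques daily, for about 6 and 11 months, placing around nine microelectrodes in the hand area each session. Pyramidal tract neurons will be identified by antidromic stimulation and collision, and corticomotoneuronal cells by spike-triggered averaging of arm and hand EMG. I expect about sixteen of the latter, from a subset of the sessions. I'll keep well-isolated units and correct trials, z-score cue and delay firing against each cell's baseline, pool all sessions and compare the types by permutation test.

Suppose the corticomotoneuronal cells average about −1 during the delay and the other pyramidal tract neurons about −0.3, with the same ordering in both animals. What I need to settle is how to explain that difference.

The gap to explain is about 0.7 baseline standard deviations. Because corticomotoneuronal cells come from only some sessions, performance or electrode position could contribute. However, those sessions would need to deepen suppression roughly threefold, in the same direction in both animals. With the same task, correct trials only, recordings confined to the hand area and each cell referenced to its own baseline, that is unlikely. Simultaneously recorded pyramidal tract neurons should also supply a direct check, since a session effect would pull them towards −1 too.

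Normalisation could also exaggerate the gap, because the same fractional decrease gives a larger z-score in a faster cell. With roughly Poisson firing, though, explaining the whole difference would require about a tenfold difference in baseline rate, which is implausible for these populations.

The likeliest explanation is therefore a real cell-type difference: cells with direct connections to motoneurons are more strongly suppressed while movement is withheld, consistent with reducing the drive most able to trigger premature muscle activity. Undetected corticomotoneuronal cells in the other group would tend to dilute this contrast. The recordings cannot distinguish increased inhibition from withdrawn excitation, or establish that the suppression is what prevents movement.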